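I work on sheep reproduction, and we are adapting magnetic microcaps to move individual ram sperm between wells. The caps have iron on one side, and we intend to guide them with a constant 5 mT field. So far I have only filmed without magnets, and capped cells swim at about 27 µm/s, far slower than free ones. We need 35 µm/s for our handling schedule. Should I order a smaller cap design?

Measure your present caps under the field before ordering anything. Capped bull sperm can swim about 1.6–1.7 times faster in a static 5–10 mT field, at the same beat frequency. Curbing the head's sideways swing probably changes the tail's waveform, an effect that drag calculations omit and that can be equally important. A similar gain would put you near 43 µm/s, but the evidence is slim even for bulls, so rams need their own measurement.

1. Capture three seconds at around 500 frames per second, with and without 5 mT.
2. Smooth each track over 0.1 seconds to get speed, and take frequency from tail curvature.
3. Divide speed by frequency. More distance per beat at a steady frequency would indicate the same effect.
4. Cycle the field on a single cell to test reversibility, and make sure empty caps stay still.
5. Judge your target against progress toward the destination well, since paths may corkscrew.

If you still fall short, test a flattened cavity that grips the head, which may raise beat frequency.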